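What else could make a score high? In visual search, people are credited with learning when a distractor slows them less at its usual location than elsewhere. Highly distractible people have more slowing to eliminate, so they tend to earn more credit.

In reward tasks, picking the lower-valued of two options counts as exploring. Once the payoffs reverse, simply sticking with an old preference earns that description too. Both measures make a surplus of one trait look like a surplus of another.

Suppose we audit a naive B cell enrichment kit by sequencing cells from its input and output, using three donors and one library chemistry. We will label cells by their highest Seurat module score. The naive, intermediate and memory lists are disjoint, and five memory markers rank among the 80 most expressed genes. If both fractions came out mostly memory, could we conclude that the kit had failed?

One contestant here is unusually rich in something the audit isn't about. When that something adds to the score, it can win regardless of the truth. High expression acts as distractibility and habit do: markers at the top of Seurat's broad highest bin outstrip their controls, lifting the memory score even in naive cells. We could discard a working kit.

That result would therefore be inconclusive. Binned controls give even disjoint lists unequal baselines, so our default is Adjusted Neighborhood Scoring:

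1. Pool both fractions from all donors, and sort genes by mean log-normalized expression.
2. Remove markers among the top 50 genes.
3. Give each marker the window of 100 non-signature genes whose average is closest to its own.
4. Average the marker-minus-control differences per cell, and assign the highest-scoring label.
5. Compare the fractions for relative enrichment, and confirm absolute purity by flow cytometry.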